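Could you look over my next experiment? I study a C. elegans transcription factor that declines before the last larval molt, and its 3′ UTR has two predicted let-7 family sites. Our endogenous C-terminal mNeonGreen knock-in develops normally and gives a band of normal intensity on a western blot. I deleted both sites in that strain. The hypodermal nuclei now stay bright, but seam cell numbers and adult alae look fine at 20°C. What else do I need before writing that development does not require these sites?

Above all, you need the same deletion in untagged worms. Your knock-in's health shows that the fusion is active enough for ordinary development, and the blot shows only abundance. A slightly weakened fusion could accumulate without reaching the activity that causes defects.

1. Inject untagged and tagged worms to obtain identical edits, keeping both parents as controls. The tag is too close to your deletion to cross away.
2. Remove the sites precisely, singly and together, since they may be redundant. Deleting the whole UTR could also remove positive elements.
3. Measure expression in the tagged lines. Divide background-subtracted mutant fluorescence by background-subtracted parental fluorescence, matching stage and cell type. Check by RT-qPCR that the edit changes mRNA similarly in both backgrounds.
4. Pilot 15°C, 20°C and 25°C before fixing your scoring conditions.
5. Count seam cells and grade alae in all lines side by side, but draw your conclusion from the untagged ones. Similar derepression with milder defects in tagged worms points to tag interference.
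6. Measure a direct target of your factor in both parents to test the fusion's activity.
7. Before calling either site dispensable, remove a parallel repressor and compare the combination with the repressor mutant alone. If the combination is lethal, maintain it with a rescuing array and score progeny that lose the array.

Do not clear the tag because a severe combination looks equally bad in both backgrounds. A large excess can push even a weakened protein over the threshold, so you need agreement for a moderate allele.

The evidence for this masking comes from one protein with one tag, and your fusion may be fine. The paired lines will let you check, and your images remain useful as expression data either way.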